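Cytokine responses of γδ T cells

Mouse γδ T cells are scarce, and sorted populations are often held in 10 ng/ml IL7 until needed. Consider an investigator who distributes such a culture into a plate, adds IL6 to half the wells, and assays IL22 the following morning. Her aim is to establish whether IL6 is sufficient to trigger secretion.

Sufficiency requires a test without IL7. Although nearly inactive alone, this survival factor may magnify the response to IL6, and subtracting untreated wells leaves that boost intact. The effect is known only from one cell line and needs testing here.

Wash the cells, then compare vehicle, IL6, IL7 and both, including a submaximal IL6 dose. IL6 minus vehicle gives the unaided effect. If both minus IL7 reproducibly exceeds it, the response is more than additive. Confirm this per viable cell, with a positive control in each arm, because death after withdrawal can imitate synergy.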